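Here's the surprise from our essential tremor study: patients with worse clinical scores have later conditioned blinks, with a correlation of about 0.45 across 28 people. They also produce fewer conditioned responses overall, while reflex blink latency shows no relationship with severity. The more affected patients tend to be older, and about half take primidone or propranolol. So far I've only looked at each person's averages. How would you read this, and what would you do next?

My best bet is that more affected patients condition more weakly, and that this makes their blinks look late. Small responses cross a detection threshold later, and when CRs are scarce, spontaneous blinks contaminate the average. That would fit cerebellar involvement in essential tremor without establishing a separate timing deficit. The reflex result argues against simple motor slowing, but age and medication could each contribute, and your correlation has a wide 95% interval, roughly 0.1 to 0.7.

First plot latency against severity, marking age, drug and CR count, to see whether a few people drive it. Then rescore single trials blind to severity, measuring onset, peak time and amplitude. Use cue-only trials for peaks if you have them, and cue-free periods to estimate chance blinks.

Next fit a mixed model of latency with severity, age and training block, plus a random intercept per person. Compare it with and without amplitude and CR rate, since those may be part of the disease effect. Add each drug separately as a sensitivity check, especially primidone, which is sedating. With 28 people, you can't adjust for everything at once.

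If the delay survives age adjustment and holds at matched amplitudes, follow up with two intervals, age-matched controls and ideally untreated patients. Otherwise, report reduced conditioning, provided that itself survives adjustment for age.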